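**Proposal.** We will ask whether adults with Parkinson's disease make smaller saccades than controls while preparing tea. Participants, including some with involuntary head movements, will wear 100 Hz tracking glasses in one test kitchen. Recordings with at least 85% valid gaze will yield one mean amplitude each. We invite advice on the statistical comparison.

**Review.** One group may yield less usable signal, and a readout that varies with quantity is easily mistaken for a change in character. In tumour spheroids, a supposed stress dye gives less total fluorescence after treatment because there is less living tissue to label.

Here, head movements may interrupt tracking, and long saccades are probably the most exposed to interruption. Patients' amplitudes could be understated, exaggerating any real deficit. For these glasses that remains a suspicion, so plot amplitude against loss within each group.

The 85% rule cannot ensure balance. Please specify models with and without percent invalid samples as a continuous covariate, alongside group, age and sex. Include it even where disease causes the loss, as that pathway may be instrumental. Confirm overlapping loss, report both estimates, and claim robustness only if the deficit withstands adjustment.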